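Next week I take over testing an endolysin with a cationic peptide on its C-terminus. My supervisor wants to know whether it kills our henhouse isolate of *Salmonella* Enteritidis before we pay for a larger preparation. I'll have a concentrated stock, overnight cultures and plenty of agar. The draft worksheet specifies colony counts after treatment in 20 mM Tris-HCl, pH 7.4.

What would unchanged counts let me tell my supervisor? Only that the protein fails in that solution. ENDO-1252/KL9P looks inactive there even after 12 hours, although it kills in HEPES at the same pH and in Tris at pH 8.0. That is just one fusion against one strain, and the reason remains open, but mine is similar enough in design that I should look.

So my worksheet needs four columns: Tris-HCl at pH 7.4, Tris-HCl at 8.0, HEPES at 7.4 and HEPES at 8.0, all 20 mM. Each gets washed cells at around a million CFU/mL and 20 µM enzyme. The concentrated stock will help keep added salt low. Beside each tube goes a partner receiving the same volume of storage buffer alone.

I'll book the 37°C incubator and sample at 0, 3, 6 and 12 hours, calculating log reductions against partners that stay viable. If any column shows killing that repeats with fresh cultures, I'll request more protein for formulation tests. If none does, I'll list what I tried and recommend stopping.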